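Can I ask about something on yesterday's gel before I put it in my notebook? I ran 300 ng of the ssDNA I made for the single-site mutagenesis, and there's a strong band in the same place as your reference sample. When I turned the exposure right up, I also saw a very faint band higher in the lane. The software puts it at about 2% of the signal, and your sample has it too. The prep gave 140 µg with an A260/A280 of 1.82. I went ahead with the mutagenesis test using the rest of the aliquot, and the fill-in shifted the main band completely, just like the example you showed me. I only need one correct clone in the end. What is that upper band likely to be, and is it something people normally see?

It's most likely a little helper phage ssDNA, and yes, that's very common in phagemid preps. The helper packages some of its own genome, which is larger than a typical phagemid and so runs higher. A trace of dimer or another slower form of your own DNA can look similar, and would be the likelier explanation if you used an M13 clone without helper. None of these matters at about 2%, and that figure is only approximate at such a high exposure.

Your prep looks good. You have plenty of DNA, the ratio is fine, and the complete shift shows that the template primes and extends well. Helper DNA lacks your plasmid's resistance marker, so it won't give colonies on its own on your selection plates. There's no need to clean it up or repeat anything.

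For your notebook, you could write: "Main ssDNA band comigrates with reference. Faint upper band, about 2%, also in reference, probably helper phage DNA (not confirmed). Main band fully shifted after fill-in."

Go ahead and transform, then send about four colonies for sequencing, which will usually give you a correct clone. Keep the plate in the fridge in case you need to pick a few more, and freeze the remaining ssDNA in aliquots at −20 °C for your next mutant.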